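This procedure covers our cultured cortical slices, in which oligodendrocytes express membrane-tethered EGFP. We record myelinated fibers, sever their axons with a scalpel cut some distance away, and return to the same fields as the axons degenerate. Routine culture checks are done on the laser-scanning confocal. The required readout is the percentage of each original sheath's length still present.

1. **Acquire all measurement stacks by two-photon excitation at 920 nm.** Sheaths deprived of axons can become bright segments with dim bridges between them. Confocal imaging can miss the bridges, probably inflating myelin loss.
2. **Establish settings on a previously cut culture.** Power, averaging, and thresholds chosen on healthy myelin may leave bridges invisible.
3. **Register each stack to its precut trace.** This shows where to look for faint membrane.
4. **Examine apparent breaks in individual planes with enhanced contrast.** Projections can obscure weak signal.
5. **Measure segments and bridges together.** Both are surviving membrane. Exclude only end shortening and signal-free gaps longer than about 1.5 µm, our working cutoff.
6. **Record 100 × present length / precut length.** This adjusts for starting size, although it cannot restore undetected membrane.
7. **Image cut and uncut fibers in both modes back to back.** The supporting evidence is qualitative and comes from living cortex, so cultures need their own check. A confocal deficit limited to cut fibers estimates the bias, though neither mode guarantees complete detection.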